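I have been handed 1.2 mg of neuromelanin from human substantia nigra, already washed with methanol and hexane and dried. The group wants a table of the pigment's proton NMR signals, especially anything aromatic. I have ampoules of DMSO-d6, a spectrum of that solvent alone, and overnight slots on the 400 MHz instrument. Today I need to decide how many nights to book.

Most people would extract once and credit the pigment with every peak missing from the blank. But only about 5% will dissolve, around 60 µg here, so traces riding on the pellet will look substantial. My blank cannot show those.

I therefore need successive extracts of the same pellet. I will stir it very slowly in 0.7 mL of DMSO-d6 for 48 hours, without sonication, then centrifuge and measure the clear supernatant with WATERGATE suppression and about 8,000 scans. Then I will repeat this three times with fresh solvent and identical settings.

Dolichol signals at 1.6, 2.0 and 5.1 ppm should persist. An aromatic peak at 7.2 ppm should wash out, which would keep it out of my pigment table. I will also record a water-suppressed diffusion spectrum and distrust anything moving faster than the 5.1 ppm signal.

That means four nights, plus time for diffusion and for COSY and HSQC checks. I should warn the group that the table will mainly describe lipids, since the proton-poor melanic part is effectively invisible.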